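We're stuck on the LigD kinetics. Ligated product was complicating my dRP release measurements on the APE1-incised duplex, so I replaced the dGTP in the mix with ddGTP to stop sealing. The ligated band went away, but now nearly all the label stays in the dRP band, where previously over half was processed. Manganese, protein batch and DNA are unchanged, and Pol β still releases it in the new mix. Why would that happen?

Most likely your LigD needs the gap filled before it releases dRP, as the B. subtilis enzyme appears to, and ddGTP has interrupted that. Pol β's lyase needs no insertion, so it only shows that your substrate is still cleavable.

- LigD inserts dideoxynucleotides poorly, leaving the gap open. This is my first bet.
- Less likely, a higher ddGTP concentration is tying up manganese, so match your old nucleotide concentration.

To check, 5′-label the upstream strand and compare extension with dGTP and ddGTP. A weak or absent +1 band means poor insertion.

Either way, I'd drop ddGTP and build the filled intermediate. Anneal your template to an upstream oligo already ending in that G and a 3′-labelled downstream oligo starting with an unpaired, 5′-phosphorylated deoxyuridine, then treat with UDG just before use. Make that G a dideoxy to block sealing while keeping your manganese, since release needs no 3′-OH. With an ordinary end, use EDTA to prevent sealing, accepting weaker release, or test an adenylation lysine mutant, checking that it retains lyase activity. Omitting ATP alone rarely suffices, because some LigD purifies adenylated.

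You can also return to dGTP and sum the released, adenylated and alkali-stable ligated products, since directly sealed dRP remains alkali-labile. Do that alkali test before borohydride reduction, and remember that this rate includes insertion.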